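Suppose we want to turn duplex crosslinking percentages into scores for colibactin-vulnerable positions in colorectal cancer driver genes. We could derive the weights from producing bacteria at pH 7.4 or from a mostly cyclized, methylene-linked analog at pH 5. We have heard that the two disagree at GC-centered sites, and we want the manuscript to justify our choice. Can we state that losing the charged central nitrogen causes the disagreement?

You can call it the most likely explanation, with cyclization and reaction conditions as lesser contenders.

Each weight comes from crosslinked intensity divided by total intensity. Below saturation, a merely weaker agent would lower these fractions while preserving their order. Yet the analog robustly crosslinks sites with two central GC pairs, which bacterial colibactin almost entirely spares from crosslinking. No rescaling repairs that, so gene scores would inherit false hotspots.

Validating the analog would require matching rankings on shared sites, including rejected ones, in the same medium, plus matching reacting bases. Derive your weights from the bacteria.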